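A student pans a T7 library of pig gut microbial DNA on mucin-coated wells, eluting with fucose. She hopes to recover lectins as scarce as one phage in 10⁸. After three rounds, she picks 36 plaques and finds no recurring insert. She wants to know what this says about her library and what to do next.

1. What would a quick verdict of "no lectins" overlook?

Net enrichment may be only 15-fold per round, leaving her clone near one in 30,000. Thirty-six plaques would almost never include it.

2. How many rounds does she need?

Reaching 10% takes log(target odds / starting odds) / log(enrichment), so log(0.11/10⁻⁸)/log(15) gives six. She should plan eight, since enrichment could be lower.

3. How can she check the assumed rate?

It is only a provisional figure, so she should dilute a known lectin phage into insertless phage and track it across rounds by plaque PCR.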